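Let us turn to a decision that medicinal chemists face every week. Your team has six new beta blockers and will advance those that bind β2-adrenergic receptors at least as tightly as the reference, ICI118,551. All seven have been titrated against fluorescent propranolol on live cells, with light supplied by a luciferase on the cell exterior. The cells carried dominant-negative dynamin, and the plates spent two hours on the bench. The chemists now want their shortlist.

Rerun the reference and the candidates with two hours on ice before you rank anything. Every decision depends on ICI118,551, and on the bench its low doses drive BRET above the tracer-only signal. Your software will still return an IC50, and that unreliable number will enter all six comparisons.

Why didn't the dynamin construct protect you? It stops endocytosis, yet receptors may keep reaching the surface, where they bind more tracer. That mechanism is still a hypothesis, but ice does restore the reference's normal curve. We cannot say whether your new compounds behave similarly, so keep a matching plate at room temperature.

Read quickly after adding substrate, remove the tracer-free background, and scale to tracer alone. Examine the dilute end without forcing the plateau to 100%. If a rise survives chilling, test that compound for optical interference on cells without transfected receptor.

For steadily falling curves, calculate Ki = IC50/(1 + [tracer]/Kd), with Kd also measured cold. Extend the incubation to make sure slow binders have equilibrated. Then shortlist compounds whose Ki is at or below the reference's, and tell the chemists that the ranking applies on ice.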